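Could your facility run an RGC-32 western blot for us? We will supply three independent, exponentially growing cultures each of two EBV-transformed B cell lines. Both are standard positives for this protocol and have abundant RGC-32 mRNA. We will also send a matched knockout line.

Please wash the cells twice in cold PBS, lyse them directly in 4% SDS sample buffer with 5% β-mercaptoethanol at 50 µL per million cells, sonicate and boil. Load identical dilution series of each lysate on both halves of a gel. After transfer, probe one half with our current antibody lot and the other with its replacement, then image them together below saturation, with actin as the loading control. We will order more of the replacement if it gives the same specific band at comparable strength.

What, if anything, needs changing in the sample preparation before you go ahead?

Abundant mRNA would not by itself convince me that these cells contain RGC-32 protein, since a transcript can be plentiful and poorly translated. But both lines are established positives with this protocol, and you are supplying them in exponential growth, so I have little reason to fear a blank blot that says nothing about either lot.

Could the preparation lose the protein or mask it? Direct lysis in 4% SDS, followed by boiling, rapidly disables proteases and solubilises both nuclear and cytoplasmic material, with no extraction pellet in which to leave the target behind. Sonication shears the DNA that would otherwise make loading uneven, and the PBS washes remove most serum protein. Reduction and boiling could destroy a folded epitope, but a replacement lot that needed one would be unsuitable for your westerns anyway. At 20,000 cells per microlitre, a 10 µL load carries 200,000 cells, which is a reasonable top to the series. The buffer would interfere with common protein assays, but you are loading by cell number and comparing the same lysates.

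I also wondered whether something else could pass for the band. RGC-32 is small, around 15 kDa, and whole cell lysates contain plenty of histones in that region, to which a new lot might bind. Such a band should persist in your matched knockout, so you would recognise it. Immunoglobulin made by the B cells could attract the secondary antibody, but its reduced chains run at about 25 kDa and above, clear of the target.

As for strength, an overloaded or saturated band could make unequal lots look alike, and your dilution series and unsaturated imaging address that. Sharing one gel, transfer and exposure removes most of the technical differences that could make equal lots look different, while actin will reveal a loading slip.

I am confident that nothing in the sample preparation needs changing, and we can run it as you have written it.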